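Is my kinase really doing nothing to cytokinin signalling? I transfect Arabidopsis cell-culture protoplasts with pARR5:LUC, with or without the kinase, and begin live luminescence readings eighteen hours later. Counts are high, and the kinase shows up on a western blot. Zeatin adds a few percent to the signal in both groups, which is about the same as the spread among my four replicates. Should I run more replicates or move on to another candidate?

Repeat the experiment with readings starting six hours after transfection and with ARR2 co-expressed. Your control hardly responds, so even a perfect inhibitor would look inactive, and extra replicates would not enlarge that response.

After eighteen hours, basal light is high enough to swamp most induction, probably because luciferase has piled up. Starting earlier still leaves only a modest rise, as the native B-type regulators appear limiting. That is why you need ARR2 as well.

For each 200,000 protoplasts, use 3 µg reporter, 1 µg ARR2 and 1–2 µg kinase or empty vector. Include ARR2 plus ARR22 as a known inhibited sample. At six hours, split each transfection in two, add 200 µM D-luciferin and read at five-minute intervals. An hour later, add 1 µM trans-zeatin or mock and collect ten more hours.

Take S as the difference between the zeatin and mock post-treatment areas, then calculate 1 − S(with kinase)/S(without), both with ARR2.

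The assay is less well established for weak inhibitors. Before dropping your kinase, check that lower ARR22 doses give measurable partial inhibition.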